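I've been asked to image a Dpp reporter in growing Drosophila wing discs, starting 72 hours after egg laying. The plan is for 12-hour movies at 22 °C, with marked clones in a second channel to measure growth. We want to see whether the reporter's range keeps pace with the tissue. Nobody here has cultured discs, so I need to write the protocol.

Ordinarily I'd copy a medium recipe and trust the movies, but then I could mistake a struggling explant for a real link between Dpp and slowing growth. I'll choose an established long-term medium and add adenosine deaminase to 8.3 ng/ml. It seems to help discs this young, going by hands-on experience alone. Methoprene hasn't noticeably helped, so it stays out. If hourly clone growth flattens, I'll run siblings with enzyme or vehicle in one medium batch, on two days, and compare hours 8–12 before reading any biology into the plateau.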